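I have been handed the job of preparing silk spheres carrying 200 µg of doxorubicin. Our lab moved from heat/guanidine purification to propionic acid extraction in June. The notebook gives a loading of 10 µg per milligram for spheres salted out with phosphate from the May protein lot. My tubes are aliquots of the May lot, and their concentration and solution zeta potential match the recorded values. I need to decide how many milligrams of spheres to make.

Does the June change affect my estimate? It would if I were carrying a loading figure from one purification route to another. Acid-extracted silk that has not been through guanidine can assemble into more negative, more porous spheres that take up more doxorubicin, even when it looks less negative in solution. In that case I would need to compare spheres from both stocks.

But my tubes come from May, the very lot behind the notebook value. There is no difference in purification history, so I can use that value without a route comparison or any reprocessing.

The arithmetic is 200 µg divided by 10 µg/mg, which gives 20 mg of spheres. I will make 25 mg to cover handling losses. I will keep the recorded silk concentration, phosphate ratio, mixing, drug concentration and incubation time, and scale the drug volume with sphere mass. As usual, I will read the supernatant afterward and label the batch with its actual drug content.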